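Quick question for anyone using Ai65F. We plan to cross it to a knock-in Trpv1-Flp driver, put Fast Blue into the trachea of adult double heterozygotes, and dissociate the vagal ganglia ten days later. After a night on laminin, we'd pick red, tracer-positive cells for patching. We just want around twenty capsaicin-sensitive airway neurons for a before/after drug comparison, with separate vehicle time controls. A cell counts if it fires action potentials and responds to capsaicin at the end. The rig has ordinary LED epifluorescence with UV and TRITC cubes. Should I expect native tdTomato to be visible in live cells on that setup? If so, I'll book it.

In Ai65F, Flp removes a stop cassette, after which tdTomato is expressed from a strong CAG promoter at Rosa26. Brightness therefore does not depend on how strongly a neuron expresses Trpv1. Inefficient recombination would reduce the number of red cells, but those that recombined should have accumulated abundant protein by adulthood. A night on laminin will not switch expression off, and isolated somata offer little background. A TRITC cube suits tdTomato well.

The labels are also unlikely to be confused. Fast Blue is excited in the ultraviolet and contributes little under green excitation, while neuronal autofluorescence is usually faint and granular beside a cell filled with tdTomato.

Red cells will not all be capsaicin sensitive, because the reporter permanently marks neurons that expressed Trpv1 only during development. That would matter if color defined the population. Here it only guides the pipette, and the final capsaicin response determines inclusion, so such cells cost some recording time without entering the dataset. Sensitive neurons that escaped labeling matter little, since the aim is twenty usable cells and no census is intended.

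Within a recording, the later measurement differs from the earlier one in elapsed time, dialysis and possible rundown as well as drug exposure. The separate vehicle controls experience those same changes. Tracer, reporter, overnight culture and illumination during selection are common to both groups, and capsaicin comes last, so its desensitizing action cannot reach either measurement. A drug that abolished capsaicin responses could affect which cells qualify, but nothing stated suggests that action, and the criterion asks only that a response be present.

Airway neurons are a minority of the vagal ganglia, so finding tracer-positive cells is more likely to set the pace than seeing red ones. That affects the number of sessions, without calling for different optics.

Native tdTomato should be readily visible in live cells on this setup, with no amplification or separate pilot. Book the rig.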